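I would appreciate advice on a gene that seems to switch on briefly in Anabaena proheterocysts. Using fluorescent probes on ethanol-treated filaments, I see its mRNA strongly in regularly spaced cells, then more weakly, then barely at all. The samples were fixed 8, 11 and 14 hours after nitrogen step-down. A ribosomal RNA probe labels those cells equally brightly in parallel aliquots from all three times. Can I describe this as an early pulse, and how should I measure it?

Yes, an early pulse is the sensible reading. Fading becomes misleading when heterocysts finish their envelopes, roughly a day after step-down. They can then be temporarily unlabelable, probably because probes cannot enter, and you would have to sample on toward 48 hours. Your decline is over well before that stage, and the steady ribosomal signal shows that probes are getting into the very cells that fade. You need no later harvest to interpret it.

Pick out proheterocysts by their reduced pigment fluorescence, with the probe channel hidden, and list uncertain early cells separately. Compare them with unprobed cells of the same stage, imaged at identical settings. Avoid borrowing a pigment correction from vegetative cells, because the background changes during differentiation. For each time and replicate culture, give the fraction above background and a semiquantitative intensity. Include the routine specificity control, a strain lacking the probed region, and confirm the trend by RT-qPCR.

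You can then state that the message is abundant at 8 hours and largely gone by 14.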